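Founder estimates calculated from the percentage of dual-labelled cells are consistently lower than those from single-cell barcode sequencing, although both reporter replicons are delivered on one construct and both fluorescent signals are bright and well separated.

I'd first check whether your formula assumes equal colour shares. One construct equalises delivery, but one replicon can still supply most of the founders, however bright both signals are. That makes dual cells rarer and the estimate too low: 30% dual implies a mean of 1.2 with equal shares, but 2.0 at 20:80.

The percentage alone can't distinguish these, so count green-only (G), red-only (R) and dual (B) cells for each repeat, since the share can vary. Calculate green founders as ln(1 + B/R) and red as ln(1 + B/G), then add them. The rarer single-colour class limits precision, so score more cells if it is nearly empty.

Check the denominators too. The Poisson mean includes cells with no founders, while sequencing usually averages over positive cells only. Divide the mean by one minus exp(−mean) to compare them, so that 1.0 becomes 1.58.

If they still disagree, the two methods may count different things. Sequencing can detect a founder that contributes only a tiny share of a cell's replicons, whereas fluorescence needs enough of it to cross a threshold. Bright signals overall don't exclude this, because an early founder can outcompete later ones.

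Test this with the existing sequencing data. Randomly assign each barcode a colour using your estimated founder shares, calculate the dual fraction, and apply the per-colour formula. Repeat while discarding barcodes below 1, 5 and 10% of each cell's UMIs.

- If the simulated dual fraction falls to the observed one as minor barcodes are removed, those barcodes could explain the gap. They may be real minor founders, in which case report fluorescence as an estimate of the founders that contribute substantially.
- Those minor barcodes could instead be sequencing errors or ambient RNA. Merge near-identical sequences, set a background cutoff from empty droplets or uninfected cells, and remove doublets. Mixing cells from two separately barcoded infections just before capture measures the false assignment rate directly.
- If the formula underestimates the barcode mean even with simulated colours, the model is at fault. Variation in susceptibility makes founder numbers broader than Poisson, and a dual cell looks the same with two founders or ten. Fit a negative binomial, or try a lower inoculum if most cells are dual.

If the gap remains, sort single-colour cells and sequence them. Finding the other reporter above background would show that fluorescence is missing founders.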